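Two tryptophans help the protein TDP43 splice RNA, independently of its ability to form droplets. Replacing every aromatic residue in its disordered segments removes them along with the droplets, which then look indispensable for splicing.

Mutations meant to stop ATG2A moving lipids between membranes may similarly weaken its hold on those membranes, so transfer receives the blame for both faults. Each experiment takes away more than its label admits.

Exercise.

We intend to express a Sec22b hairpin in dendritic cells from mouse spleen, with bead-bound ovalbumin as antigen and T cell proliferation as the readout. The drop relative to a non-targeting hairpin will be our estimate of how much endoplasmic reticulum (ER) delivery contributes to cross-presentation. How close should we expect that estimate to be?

Solution. The subtraction assumes that only one function differs, but disabling common machinery adds other losses to the total. ER delivery stands where droplets and transfer stood, with storage endosomes as the possible unnoticed loss. The estimate may be too high, by an unknown amount.

In marrow-derived cells, Sec22b knockdown can strip away IRAP/syntaxin 6 endosomes while ER and lysosomes appear healthy. Lack of IRAP suffices to hurry phagosome maturation and depress cross-presentation. With only one hairpin behind the endosome finding, splenic cells need their own test.

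Quantify Sec22b, IRAP and syntaxin 6 in each cell from unsaturated confocal stacks, using identical settings throughout. If both markers diminish with Sec22b, report the drop as the hairpin's overall effect and leave the ER's portion open.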